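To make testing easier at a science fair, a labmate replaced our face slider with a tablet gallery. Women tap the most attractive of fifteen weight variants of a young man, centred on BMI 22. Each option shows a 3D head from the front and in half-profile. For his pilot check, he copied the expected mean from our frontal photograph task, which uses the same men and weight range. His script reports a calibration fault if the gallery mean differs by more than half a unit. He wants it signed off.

Checking a new instrument against the old mean is standard, but this check could reject a working gallery because the stimulus format has also changed. Men's faces in two-view 3D tend to be preferred about a unit and a half heavier than in frontal photographs, so the familiar slimming from BMI 22 may vanish. Keeping the same men does not prevent this, and changing raters usually matters little.

He should use a benchmark from two-view 3D, even one from different women. Without one, his provisional expectation should be the photograph mean plus 1.4. That allowance comes from one laboratory's slider work with a few young white male faces, so it needs checking for tapped choices.

Load both formats into the gallery, have each pilot rater complete both in randomized blocks, and average the paired differences. Test each format against 22 separately, and judge the tablet by comparing its photograph choices with the old photograph settings. If the 3D choices average near the central option, shift the range to confirm that they reflect a preference.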